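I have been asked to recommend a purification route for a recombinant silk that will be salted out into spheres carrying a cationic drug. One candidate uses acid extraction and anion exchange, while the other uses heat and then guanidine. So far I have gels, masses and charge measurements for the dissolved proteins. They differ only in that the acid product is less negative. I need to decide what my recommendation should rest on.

My drug will meet assembled spheres, whose charge ranking may be the opposite of these readings. Without guanidine, acid-purified silk can give spheres around twice as negative, with perhaps one and a half to two times the doxorubicin loading. That may not generalize, so I will salt out both stocks together, measure sphere zeta potential, and compare overnight drug removal per milligram. If I need smaller, smoother particles, I can precipitate the acid stock, redissolve it in guanidine thiocyanate and dialyze. I would then repeat both measurements, since only size and appearance are known to converge.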